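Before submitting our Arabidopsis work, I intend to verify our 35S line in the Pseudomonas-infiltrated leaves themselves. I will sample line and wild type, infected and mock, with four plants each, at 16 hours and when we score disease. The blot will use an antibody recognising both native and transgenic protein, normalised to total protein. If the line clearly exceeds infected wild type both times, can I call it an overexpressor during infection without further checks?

Yes. That design measures exactly what you want to claim.

It covers both weaknesses of relying on healthy plants. Transgene output under 35S can head either way, or stay put, in these leaves within about a day. Outcomes are inconsistent between labs, which is why your own blot is the evidence that counts. And because your antibody sees the native protein, any catching up by wild type is already included.

Run the infected samples of both genotypes on one membrane, within the linear range of detection. If the two forms migrate separately, sum them. For each harvest, divide the line's normalised signal by that of infected wild type and show the individual plants.

Use the mock lanes to say whether infection altered the level, and give the infected value if it did. You do not need to explain a change, and a decline does not undo the claim while the line stays clearly higher.

If both harvests show that margin, write that the line overexpresses the protein under your infection conditions, and submit.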